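If two signals overlap in an image, do they come from one structure? Caveolae, tiny pits in the cell membrane, often adjoin pits coated with clathrin. Even a super-resolution microscope can blur a protein on the clathrin rim into the caveola, so microscopists label clathrin too. Whatever an instrument cannot separate from its target gets credited to that target.

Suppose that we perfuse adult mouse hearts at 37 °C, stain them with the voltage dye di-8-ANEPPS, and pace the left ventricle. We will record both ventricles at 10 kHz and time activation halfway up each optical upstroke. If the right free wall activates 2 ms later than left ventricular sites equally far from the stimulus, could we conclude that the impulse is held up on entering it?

That conclusion assigns all the light at each site to the wall in view, although light also returns from deeper tissue. The thin right wall corresponds to the caveola, and the septum behind it to the clathrin pit. If the septum activates later, its fluorescence will add height to the upstroke and postpone the halfway point, imitating a conduction delay. Here both structures carry the same dye, so we must distinguish them by timing instead of colour.

With left ventricular pacing, mouse right ventricular upstrokes often do have a second, slower phase, probably septal. On limited evidence, it makes half-amplitude times about 2 ms late, so the whole lag could be artifact. Inspect minimally filtered upstrokes, then retime every site at the peak of its Savitzky–Golay derivative, confirming that this falls on the first phase. This roughly halves the error, so a remaining 1 ms proves little. Before claiming a delay, confirm it from the steepest downstrokes of unipolar electrograms.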